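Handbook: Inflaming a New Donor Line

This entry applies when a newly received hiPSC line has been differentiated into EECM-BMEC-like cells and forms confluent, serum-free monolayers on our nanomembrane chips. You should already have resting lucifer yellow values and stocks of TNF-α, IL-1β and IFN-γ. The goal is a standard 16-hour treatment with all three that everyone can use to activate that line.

Most people first try 1 to 10 ng/ml, which can overshoot a hundredfold or more.

1. Dose apically with 0, 1, 10, 25, 50 and 100 pg/ml each, because our expectations rest on one line.
2. Check coverage across each live membrane first, because 50 to 100 pg/ml can remove cells and confound every later readout.
3. Measure dye passage, because about 25 pg/ml usually disrupts barriers, and leaks can be invisible.
4. Adopt a dose that raises ICAM-1 without reducing nuclear counts, probably near 10 pg/ml, so that experiments reflect activation.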